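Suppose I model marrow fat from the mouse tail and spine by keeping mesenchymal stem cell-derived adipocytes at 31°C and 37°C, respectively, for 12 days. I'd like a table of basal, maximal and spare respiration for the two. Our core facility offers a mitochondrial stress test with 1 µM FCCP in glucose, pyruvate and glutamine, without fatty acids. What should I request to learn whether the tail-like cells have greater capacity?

Stress test numbers come from oxygen readings taken while the cells sit at the analyzer's temperature, usually 37°C, whatever incubator they came from. Each maximum thus reflects both culture history and measurement conditions. With your cells and recipe, the cool-adapted group has the higher maximum in a 31°C assay, whereas the groups look alike in a 37°C assay. The basal difference, roughly 2.5-fold, survives at either setting. A default run would give you a table suggesting equal capacity and depleted reserve.

Request the following:

1. Have both groups measured side by side at 31°C, and again on a separate plate at 37°C.
2. Ask for an FCCP dose series in all four conditions, in case 1 µM limits the response.
3. End with rotenone and antimycin and subtract what remains, because adapted cells have more non-mitochondrial consumption at 31°C.
4. Calculate spare respiration as maximum minus basal, and compare groups only at a shared assay temperature. If basal nearly equals maximum, check for a masked difference. Note that the spine-like controls respire more slowly when suddenly chilled, which could add to the gap.
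5. Save material for mitochondrial DNA, ADP-stimulated respiration of isolated mitochondria, and blots of NDUFB8, SDHB and UQCRC2. If these rise together in line with the cool assay, they back a capacity gain, though they aren't a test of masking itself.

Why would six degrees erase the difference? Nobody has pinned that down. Warming might bring adapted cells close to a ceiling, or it might allow the controls to catch up.

You can choose a protocol without that answer. Change the FCCP dose if titration recovers the gap at 37°C, and drop one temperature if the two agree. If the gap shows only at 31°C, keep both runs and give your table separate columns for each assay temperature.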